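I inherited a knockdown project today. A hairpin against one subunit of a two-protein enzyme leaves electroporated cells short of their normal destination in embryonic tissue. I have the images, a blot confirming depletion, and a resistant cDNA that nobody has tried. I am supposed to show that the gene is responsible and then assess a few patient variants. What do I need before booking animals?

First, I need the other subunit's cDNA. My instinct is to replace only what was removed, but that assumes the cell has enough partner available for whatever my plasmid makes. If it does not, the added protein could aggregate, and I might blame a good hairpin for the failed rescue.

I can look for warning signs in culture by expressing the target with and without its partner and comparing soluble with total protein. A strong band in whole lysate will not tell me that the protein is usable.

The decisive experiment needs five groups. One gets the non-targeting control, and the others get the hairpin plus empty vector, resistant target, partner, or both. Whatever else I trim, the group with both stays. My promoters must be active in the same cells at the same stage. I will also express the partner and the pair without knockdown, in case extra protein moves cells by itself.

Modest dose changes could matter, so I will titrate the target with the partner present and keep the lowest dose that fully rescues. I will collect about four days after electroporation, before stragglers can catch up, and compare every rescue against both knockdown and control.

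If only the pair works, I have support for a specific effect that depends on the partner. Knocking down the partner should then give a similar defect, so I will check that. Swapping in an inactive catalytic subunit will tell me whether the enzyme's chemistry is required.

Variants wait until wild-type rescue works, and they get the same partner and comparable protein levels. Extra partner could prop up a fragile variant, so I will measure solubility and activity separately and will not equate rescue with harmlessness.

The precedent for all this is slim, and the mechanism is inferred. My target-only group will show whether this protein can manage unaided.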